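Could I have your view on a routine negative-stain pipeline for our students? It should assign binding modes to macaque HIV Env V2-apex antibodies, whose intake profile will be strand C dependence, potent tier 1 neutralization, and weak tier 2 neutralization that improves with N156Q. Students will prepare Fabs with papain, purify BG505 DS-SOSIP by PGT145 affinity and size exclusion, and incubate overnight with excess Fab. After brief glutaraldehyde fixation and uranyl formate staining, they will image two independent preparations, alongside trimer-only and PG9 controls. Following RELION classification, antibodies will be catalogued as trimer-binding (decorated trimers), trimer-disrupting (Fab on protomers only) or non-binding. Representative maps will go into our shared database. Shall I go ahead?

We should start with what the intake profile says about the epitope. Strand C dependence locates it, but does not tell us which conformation the antibody needs. Potent tier 1 and weak tier 2 neutralization suggest a site exposed mainly on open Env. Improvement with N156Q fits that picture, since losing this glycan can uncover the strand and loosen the apex.

Now compare those viruses with what goes on the grid. BG505 is a tier 2 strain that retains N156, the DS disulfide restrains opening, and PGT145 purification selects closed apices. We would be choosing antibodies that probably need an exposed apex and offering them a trimer chosen to keep it shut. An antibody that binds or dismantles a more flexible trimer could therefore be catalogued as non-binding. A strand C sequence mismatch with BG505 could give the same result.

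The controls would not warn us. PG9 recognises the closed apex and should bind well, while the trimer-only sample measures spontaneous breakdown. Overnight incubation with excess Fab may capture occasional opening, but we cannot rely on that against engineered stabilisation.

Other risks look smaller. Glutaraldehyde comes after incubation, so it should largely preserve whatever has formed. Papain Fabs lose avidity, but excess Fab partly compensates, and negative stain is adequate for separating decorated trimers from smaller fragments.

I am fairly confident that the present pipeline risks recording properties of this construct as properties of the antibodies, so I would make one change before starting. Run each Fab in parallel against a SOSIP lacking DS, from a strain or N156Q variant it neutralizes, purified without apex selection, for example by 2G12 or lectin and size exclusion, with its own trimer-only control. Each database assignment would then belong to an antibody and construct pair, with failure on both left unresolved.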